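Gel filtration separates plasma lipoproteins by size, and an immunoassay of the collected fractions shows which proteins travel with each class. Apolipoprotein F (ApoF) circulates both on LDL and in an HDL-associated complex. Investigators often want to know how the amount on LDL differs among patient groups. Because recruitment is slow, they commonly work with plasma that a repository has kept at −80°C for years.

In such material, the LDL fractions alone miss most of the answer. ApoF stays in place for at least two months, but roughly a fifth has left LDL by six months, and eventually nearly all does. It reappears at about 96 kDa.

Measure the full ApoF profile, and **estimate the original LDL-bound amount as the LDL peak plus the 96 kDa peak**. Exclude the apparently stable HDL-associated complex at 470 kDa. This reconstruction rests on sparse evidence, so compare similarly aged samples and check that the three peaks account for whole-plasma ApoF.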